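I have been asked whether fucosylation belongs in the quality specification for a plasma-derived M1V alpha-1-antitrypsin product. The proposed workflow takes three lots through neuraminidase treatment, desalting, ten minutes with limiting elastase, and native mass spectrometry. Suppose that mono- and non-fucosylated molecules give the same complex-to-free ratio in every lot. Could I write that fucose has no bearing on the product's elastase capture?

What gets tested here has had pieces cut off, and what gets shipped hasn't. Pieces removed for convenience may supply contacts or hold the remainder in position, so their loss can hide a real interaction. I remember this from yeast two-hybrid tests of protein binding, where deleting a seemingly irrelevant membrane anchor can erase a partnership, possibly because the anchor lines the partners up.

My expendable-looking piece is sialic acid. In intact M1V, one fucose favours the elastase complex, probably by steering the glycan's outer arms towards the loop that the protease attacks. Desialylation removes the whole advantage without removing the fucose. All three lots would agree, and I would wrongly discard an attribute that affects binding.

So I could make that statement only about digested material. I'll split each lot, omit neuraminidase from one half, and give both halves the same substoichiometric dose, repeating independently three times. Wherever peaks differing by one fucose are resolved, I'll divide the fucosylated ratio by the non-fucosylated one. I expect a value above one untreated and about one after digestion, and the specification must rest on the untreated value.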